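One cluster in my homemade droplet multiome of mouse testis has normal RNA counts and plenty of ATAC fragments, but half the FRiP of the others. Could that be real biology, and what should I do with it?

Yes, it could well be real, particularly in testis. Chromatin is extensively remodeled during meiosis and again as elongating spermatids replace their histones, which can spread Tn5 insertions outside conventional peaks. Keep the cluster for now, and don't let a global FRiP cutoff remove it.

First identify it from the RNA. Sycp3 and Piwil1 suggest spermatocytes, Acrv1 round spermatids, and Tnp1, Tnp2, Prm1 and Prm2 later spermatids. Protamine transcripts are abundant in ambient RNA, so look for a whole stage program and a sensible position along the differentiation trajectory.

Next, call peaks on that cluster alone, merge them with your existing set and recalculate FRiP. Pooled peak calling misses sites specific to smaller populations, so if FRiP recovers, just carry on with the merged set. With fewer than a couple of hundred nuclei, pool replicates first.

If it stays low, compare TSS enrichment, fragment sizes and doublet scores with neighboring stages. Preserved TSS enrichment and a nucleosomal pattern are reassuring. Losing both suggests damaged nuclei, especially in a somatic or mixed cluster, and calls for less detergent or shorter lysis next time. Elongating spermatids can lose both naturally, though, so identity matters most there. Incompatible markers within individual nuclei, such as Sertoli and spermatid programs together, suggest doublets or attached cytoplasm, and I'd remove those barcodes.

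A coherent stage that recurs across animals deserves its own QC thresholds. Compare it by pseudobulk per animal, bearing in mind that higher background can make peaks appear to close. If it remains ambiguous, keep its RNA and check that your ATAC conclusions hold without it.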